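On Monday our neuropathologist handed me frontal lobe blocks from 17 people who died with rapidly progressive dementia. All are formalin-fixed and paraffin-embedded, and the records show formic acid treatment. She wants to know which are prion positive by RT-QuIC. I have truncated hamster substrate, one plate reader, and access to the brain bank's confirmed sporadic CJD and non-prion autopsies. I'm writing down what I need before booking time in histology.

Fixed tissue may seed about a thousand times less than frozen, so I'm tempted to load heavily and accept anything that rises. It would probably amplify, since dewaxing seems to remove inhibitors. But at 10⁻² and 10⁻³, negatives can react as well. Not every lab finds that, and whether cutting practice explains the difference is unknown.

Histology therefore matters first. I'll order two new blades per block, plus spares: one removes the exposed surface and the other takes the sample. A random reaction may go away when repeated, but prions from the microtome can show up again even in a fresh homogenate.

I'll request dozens of negatives, since a few could hide occasional reactions, and positives that include weak cases. All need matching preparation, including formic acid, which lowers seeding.

I'll titrate both groups from 10⁻² to 10⁻⁸, counting the 10% homogenate as 10⁻¹. Any negative that reacts gets a two-blade recut and retest before I choose settings. Otherwise I might dilute away real cases just to hide contamination.

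Then I'll commit to the dilution that separates the groups best. My opening choice is 10⁻⁴, made by diluting homogenate 1:1,000 in PBS with 0.1% SDS and N-2 supplement. Four wells each get 2 µL into 98 µL of reaction mix.

With reader settings fixed, each sample's value is the average of its wells' maxima. My cutoff is the mean of the negatives' values plus five standard deviations at that dilution. A positive must clear it with at least two wells rising. If only one rises, I'll run four more, weigh all eight together, and test a clean recut.

The 10⁻⁴ figure rests on limited evidence, and my tuning samples will flatter my settings, so I'll check them on separate known blocks before reporting the 17. Weak cases could still slip through. Anything reacting only at 10⁻² or 10⁻³ goes back to her for immunohistochemistry.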